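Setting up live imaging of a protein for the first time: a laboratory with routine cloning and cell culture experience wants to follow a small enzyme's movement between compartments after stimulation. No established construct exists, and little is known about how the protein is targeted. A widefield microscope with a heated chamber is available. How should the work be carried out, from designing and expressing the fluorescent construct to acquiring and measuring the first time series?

Tag the enzyme at each end in separate constructs, and film whichever behaves like the endogenous protein, since either terminus could carry targeting information.

1. Use monomeric EGFP or mNeonGreen, a flexible linker of 10 to 15 residues and a moderate promoter such as PGK. Include the fluorescent protein alone as a control.
2. Transfect 0.25 to 0.5 µg per 35 mm glass-bottom dish and examine dim cells after 24 hours.
3. Check for intact fusion by blot, test activity, and compare localization with knockdown-validated antibody staining or fractionation. A fluorescent protein can send a small enzyme to a convincing but wrong compartment. This varies between proteins and labs, so also check against an untagged or myc-tagged version. If both fusions misbehave, try an internal loop or a small split fluorescent tag.
4. Fix cells at several times after stimulation to estimate the timing.
5. Image at 37°C in phenol red-free medium with CO2 or 20 mM HEPES, after 30 minutes of equilibration. Use a 60x oil objective, low illumination, 50 to 200 ms exposures and a red compartment marker.
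6. Record five minutes of baseline, add prewarmed stimulus and image every 15 to 30 seconds for 30 minutes, adjusting to the kinetics. Film vehicle alone to reveal bleaching and addition artefacts.
7. In Fiji, subtract background and plot each cell's compartment to cytosol intensity ratio relative to baseline, across three independent experiments.

Move to a stable line if expression varies too much, or confocal if haze obscures the compartment.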